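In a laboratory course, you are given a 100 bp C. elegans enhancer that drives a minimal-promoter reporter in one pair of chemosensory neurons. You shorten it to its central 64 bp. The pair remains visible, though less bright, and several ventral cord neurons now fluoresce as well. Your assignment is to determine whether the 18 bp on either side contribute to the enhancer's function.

Question 1. Can you predict what will happen if both sides are mutated while the center is left intact?

Answer. No. Expression could persist or vanish everywhere. Removing DNA and replacing it produce different distances and junctions, so they can give opposite answers. The ventral cord signal is a particular warning: the center may label the pair through a widespread activity that is controlled differently in the complete enhancer. Working alone does not make its neighbors expendable.

Question 2. Which experiments would answer the assignment?

Answer. Adopt the shortest fragment that remains specific as the control, currently the 100 bp, making sure it reaches beyond any conserved block. For every truncation, tally the sensory pair and other cell groups separately, and examine the center in reverse orientation. Most importantly, treat the left side, the right side and both sides in two ways, once by removal and once by exchanging each for 18 bp of unrelated DNA. Afterward, divide the center and mutate successive blocks. Brighter or wider expression after losing a block suggests that it was repressive. Carry revealing mutations back into the control fragment to learn whether they act similarly there.

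Question 3. Suppose the exchanges abolish fluorescence. How would you check this, and what could you conclude?

Answer. Examine several independent lines that express the transformation marker, with the intact control in the same session. Repeat the exchanges using another sequence. An unintended repressor site is possible, but is a poor explanation if two nonoverlapping changes each abolish the signal. Also test native lengths between 64 and 100 bp, remembering that an intermediate piece can be off even though a shorter one is on. If silence holds, conclude that the flanking sequences are required in the full-length reporter, although the isolated center suffices for weak, broad expression. You have not established the mechanism, the behavior of the chromosomal gene, or how common this is among enhancers.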